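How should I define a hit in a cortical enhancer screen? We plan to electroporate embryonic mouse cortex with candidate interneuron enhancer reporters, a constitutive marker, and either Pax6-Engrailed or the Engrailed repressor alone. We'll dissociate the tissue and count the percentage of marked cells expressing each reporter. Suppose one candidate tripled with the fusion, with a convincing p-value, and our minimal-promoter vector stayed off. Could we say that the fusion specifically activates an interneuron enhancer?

Every enhancer in your panel is a candidate for the same cell type, so nothing tells you how an unrelated one would respond. In chick retina, Onecut1-Engrailed raises several reporters about 2- to 4-fold, including an unrelated enhancer, while the enhancerless vector stays off. Your hypothetical result would look just like that. The effect hasn't been established for Pax6 fusions or cortex, but a few added reporters are inexpensive.

Choose two or three enhancers from different unrelated cell types, since one alone might miss a shared rise. They need your candidates' backbone and countable signal in the harvested tissue. Run them alongside the candidates with both effectors, and divide each reporter's mean percentage with fusion by its mean with repressor alone.

If all stay flat, go with your ordinary comparison. If they disagree, check your best candidate with an independent Pax6 knockdown. If they rise together, try dividing its fold change by theirs first. A confidence interval entirely above 1 supports specificity provided it shares their background. If they triple too, don't count that candidate as a specific hit.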